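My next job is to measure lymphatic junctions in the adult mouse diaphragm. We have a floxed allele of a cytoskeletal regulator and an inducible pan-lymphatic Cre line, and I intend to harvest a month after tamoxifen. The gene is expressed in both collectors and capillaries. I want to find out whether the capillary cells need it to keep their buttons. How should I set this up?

If I simply deleted the gene everywhere and found ragged buttons, I could claim a capillary function for a gene that acts elsewhere. In juvenile ear skin, Efnb2 deletion disorganizes buttons even with a driver that normally spares capillaries, probably by damaging collectors. My gene, organ and age differ, so I'll treat that as a risk to test.

First, and most important, I need a second driver that hits collectors and misses capillaries. Pdgfb-CreERT2 is a candidate, bearing in mind that it also targets blood vessels.

Second, I'll cross in R26-mTmG and map recombination in the diaphragm at my induction age. I can't borrow the map from the ear.

Third, I'll induce reporter-carrying mutants and Cre-positive control littermates for both drivers on one schedule. The littermates will define normal, whatever the reporter shows in a mutant.

Fourth, I'll stain for VE-cadherin and LYVE1 and sample matching regions. I'll trace capillaries to their blind ends, because mutant collectors can turn on LYVE1.

Fifth, I'll have someone code the images. I'll score buttons and collector junctions, then match the scores to reporter status and genotype.

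Last, I'll interpret the capillary-sparing line before the broad deletion. Abnormal reporter-negative capillaries would point to an indirect effect of unidentified origin, though a silent reporter doesn't prove my gene is intact. Defects restricted to reporter-positive cells would point to local deletion. Normal capillaries next to damaged collectors would mean no detectable spread in the diaphragm at one month.

If both lines damage collectors similarly and only the pan-lymphatic one disturbs buttons, I'll argue for a local role. If both disturb buttons, I'll claim only that capillaries need the gene somewhere in the targeted cells. I'll start the reporter cross first.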